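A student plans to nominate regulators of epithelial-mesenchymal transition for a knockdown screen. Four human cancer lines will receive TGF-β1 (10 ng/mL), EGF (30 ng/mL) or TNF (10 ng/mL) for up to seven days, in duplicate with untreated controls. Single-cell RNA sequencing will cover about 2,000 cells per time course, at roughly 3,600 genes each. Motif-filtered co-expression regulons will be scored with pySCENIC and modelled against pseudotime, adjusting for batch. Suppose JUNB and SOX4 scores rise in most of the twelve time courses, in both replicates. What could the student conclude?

Let's follow a cell. It spends hours to days receiving ligand and changing its transcription, then gets washed, detached and held until capture. JUNB is an immediate early gene, so warm dissociation can induce it within minutes. Could we be measuring the harvest? Untreated cells take the same journey, so handling would have to affect treated cells progressively more, across several lines and ligands. With a brief, matched harvest and a cold wait, we mostly expect a shared offset. Days of accumulated EMT transcripts will survive that interval, and SOX4 is not a classic dissociation response. We can check that the JUNB score is carried by more than FOS, EGR1 and similar genes.

Next, could the regulons be accidental correlations? About 2,000 cells at 3,600 genes each is reasonable for scores that aggregate many targets, and sampling noise would hardly rise in both replicates of most time courses. Systematic ambiguity is more plausible: AP-1 members share motifs, as do SOX members, and targets can rise alongside EMT without driving it. Pseudotime also comes from the same expression data, so we should see the rise against actual treatment time too. This limits attribution to a particular factor, but that is what the knockdowns will test.

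We can conclude that JUNB- and SOX4-associated programmes reproducibly increase across many of these responses, making both good candidates for shared EMT regulators. The student should put them in the screen, which will establish whether either is required.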